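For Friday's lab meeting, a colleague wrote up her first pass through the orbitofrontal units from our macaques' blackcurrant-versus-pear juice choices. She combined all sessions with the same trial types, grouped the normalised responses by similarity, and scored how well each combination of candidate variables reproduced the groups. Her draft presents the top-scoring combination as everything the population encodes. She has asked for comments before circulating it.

The ranking is useful, but the claim of completeness does not follow. Even with a sound score such as adjusted mutual information (AMI), the overall winner tends to contain too few variables. Offer and chosen values are correlated, and combining days with different preferences probably merges their clusters. AMI's chance correction may then penalise a variable that is really encoded.

The essential revision is an independent count. She should add variables by regression for as long as each accounts for at least a further 5% of responses.

She should also split the sessions by relative value and repeat spherical k-means on centred, unit-length, mirrored responses. For each subset, she should calculate AMI between the clusters and the nearest-signed-variable labels, averaging across pools by size. A table should give the leader at each subset size and note which variables recur.

How much the peak misses is poorly established, so she should test it on simulated populations with known variables and her own correlations, noise and preference drift. Any claim about cell classes additionally requires stronger clustering than category-free simulations produce.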